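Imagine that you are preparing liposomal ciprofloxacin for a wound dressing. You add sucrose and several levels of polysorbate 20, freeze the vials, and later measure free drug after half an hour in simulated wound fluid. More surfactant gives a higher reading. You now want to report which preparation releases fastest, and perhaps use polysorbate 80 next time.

Calling the highest reading the fastest would count drug that escaped before the assay began. Surfactant mainly enlarges that burst, while freezing crystallizes the remainder and roughly halves its release rate. So measure percent free drug at zero and thirty minutes, and calculate 100 × (R30 − R0)/(100 − R0). Include unfrozen and surfactant-free frozen controls, because the slowdown may differ in wound fluid. As for polysorbate 80, expect agglomerated lipid, even with sucrose. Brij 30 tolerates freezing, but chemical resemblance guarantees nothing, so freeze and inspect every substitute first.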